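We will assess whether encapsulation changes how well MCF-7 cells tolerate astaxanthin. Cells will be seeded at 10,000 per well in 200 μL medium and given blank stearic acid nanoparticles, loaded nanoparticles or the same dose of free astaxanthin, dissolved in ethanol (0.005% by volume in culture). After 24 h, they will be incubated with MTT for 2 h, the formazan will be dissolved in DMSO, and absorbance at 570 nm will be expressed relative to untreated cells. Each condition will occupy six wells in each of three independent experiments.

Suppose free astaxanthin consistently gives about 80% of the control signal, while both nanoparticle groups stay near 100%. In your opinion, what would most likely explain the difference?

The free astaxanthin wells differ from untreated wells in containing ethanol as well as pigment, and normalisation does not cancel that difference. However, 0.005% ethanol is only about 0.9 mM, roughly a hundredth of the 0.5% commonly tolerated as a vehicle. A 20% loss of signal from this amount over 24 hours is implausible. A vehicle control would document the point but is unlikely to change the interpretation.

A second possibility is that the particles add signal and conceal a similar loss in the loaded group. They would need to contribute about a fifth of the control absorbance. Blank particles reading near 100% argue against a carrier effect of that size. Astaxanthin itself absorbs only weakly at 570 nm and is not a ready tetrazolium reductant, while any residual colour in the free group would raise its reading rather than lower it.

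The remaining difference is how the dose reaches the cells. Astaxanthin diluted from ethanol can partition directly into membranes or deposit on the monolayer, whereas pigment held in solid lipid may be released only partly in 24 hours. Equal nominal doses therefore need not produce equal exposure. Its limited solubility in ethanol also means that so little vehicle can carry only a small dissolved dose, so the stock concentration deserves confirmation before a potency is quoted.

The likeliest explanation is that free astaxanthin modestly reduces cell growth or MTT-reducing activity, and that encapsulation lessens this by slowing or lowering cellular exposure. The result supports better tolerance of the encapsulated form at this dose and time, with a well-tolerated carrier. It does not establish that 20% of the cells died or that equal amounts were delivered, which would require cell counts and measurement of cell-associated astaxanthin.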